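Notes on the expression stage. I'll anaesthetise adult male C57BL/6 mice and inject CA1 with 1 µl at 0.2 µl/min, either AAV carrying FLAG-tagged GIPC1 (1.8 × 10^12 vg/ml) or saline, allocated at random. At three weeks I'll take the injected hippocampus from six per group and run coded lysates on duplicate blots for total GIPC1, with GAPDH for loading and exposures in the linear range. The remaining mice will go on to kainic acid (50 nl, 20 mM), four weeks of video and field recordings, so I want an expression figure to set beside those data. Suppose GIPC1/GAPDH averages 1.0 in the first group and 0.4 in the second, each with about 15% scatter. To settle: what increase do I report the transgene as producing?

Your comparison is vector against saline, so it is worth asking whether AAV exposure itself could raise endogenous GIPC1. You are delivering 1.8 × 10^9 genomes, an ordinary hippocampal dose, and sampling at three weeks, when the acute injection response should largely have settled. Saline already matches the anaesthesia, needle track and volume. To explain your result, the vector alone would have to more than double GIPC1 across the hippocampus, or cut GAPDH by 60%. Mild local gliosis is very unlikely to do either, whereas expression from a GIPC1 cassette readily explains the difference. Saline is a weaker control for the later seizure recordings, where a control AAV would help you attribute a modest change to GIPC1, but that doesn't undermine the expression figure.

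The other consideration is what the lysate represents. The total GIPC1 antibody should detect both native and tagged protein, so include both bands if the small FLAG shift resolves them. Taking the whole hippocampus also mixes transduced CA1 with less exposed tissue, so the rise within transduced cells is probably larger than your measurement. That affects how you label the number, while leaving it valid as a tissue average.

With the AAV group at 1.0 and saline at 0.4, report a 2.5-fold level of total GIPC1, which is a 150% increase over saline. If the 15% scatter is the standard deviation between mice, six per group gives a rough 95% confidence interval of 2.1 to 3.0-fold. Describe it as total GIPC1/GAPDH in the injected hippocampus at three weeks, measured in a parallel group that received no kainic acid.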